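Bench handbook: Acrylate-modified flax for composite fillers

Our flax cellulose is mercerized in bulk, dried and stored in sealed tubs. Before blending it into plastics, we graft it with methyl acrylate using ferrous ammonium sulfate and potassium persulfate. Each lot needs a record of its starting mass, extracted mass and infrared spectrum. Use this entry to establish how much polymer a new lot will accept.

1. Stir 0.5 g in 100 mL of water for 24 hours at room temperature. This matters most, because dried fiber can be almost unreactive, probably through pore closure. Testing it immediately could condemn a good lot.
2. Include replicate unsoaked portions and longer soaks, since the time flax needs is unknown. Adopt the duration where grafting levels off.
3. Retain the water and fit a condenser in the hood to limit monomer loss. Omit nitrogen, which cannot restore swelling.
4. Add equimolar iron and persulfate at 40 °C, initially a few millimolar, and stir for 10–15 minutes. Reducing iron may cost yield.
5. Slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Cooler or shorter reactions can lose most of the gain.
6. Wash with water, Soxhlet-extract with acetone for 72 hours, and dry. Re-extract to constant mass, since homopolymer inflates the result.
7. Record 100 × mass gained / starting dry mass. Confirm growth at 1735 cm⁻¹ against mercerized flax, because hemicellulose absorbs there too.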